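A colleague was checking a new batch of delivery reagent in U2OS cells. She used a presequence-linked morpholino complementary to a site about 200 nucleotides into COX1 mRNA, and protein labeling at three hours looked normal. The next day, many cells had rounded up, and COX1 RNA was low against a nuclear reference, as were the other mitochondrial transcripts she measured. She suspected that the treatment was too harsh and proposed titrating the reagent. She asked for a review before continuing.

Her reading is reasonable, and she should go ahead with the titration.

Low COX1 mRNA needs a different interpretation when a morpholino covers the transcript's 5′ end and blocks translation in cultured human cells. The mRNA can then fall quickly, steeply and selectively without being cleaved by the morpholino, an effect absent in isolated mitochondria. Impaired translation may be responsible, although labs report inconsistent effects of ribosome inhibitors, so each system and target needs its own check.

Her morpholino binds internally, and her labeling shows that it spared translation. The decline also extends to untargeted transcripts in visibly unhealthy cells. Ordinary toxicity troubleshooting fits these facts.

She should compare untreated cells with several reagent doses, each with and without the conjugate. At 24 hours, she should assess viability, RNA integrity and mitochondrial DNA copy number, then repeat the qPCR using 2^(−ΔΔCt) with a stable nuclear reference. Harm from the reagent alone would implicate the batch or its dose. She can then adopt a dose that maintains delivery while keeping the cells healthy.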